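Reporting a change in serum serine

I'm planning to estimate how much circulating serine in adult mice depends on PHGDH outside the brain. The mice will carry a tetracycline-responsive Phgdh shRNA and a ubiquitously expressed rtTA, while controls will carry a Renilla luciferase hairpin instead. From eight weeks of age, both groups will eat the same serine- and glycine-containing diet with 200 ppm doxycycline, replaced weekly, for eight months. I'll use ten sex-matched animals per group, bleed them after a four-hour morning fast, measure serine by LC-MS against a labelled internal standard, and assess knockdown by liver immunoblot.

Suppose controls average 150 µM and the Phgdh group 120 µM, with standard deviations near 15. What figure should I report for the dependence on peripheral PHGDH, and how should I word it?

I'll follow the doxycycline first. A mouse eating roughly 3–4 g daily takes in about 0.7 mg, mostly overnight. Its gut, liver and kidney cells see the drug repeatedly, make the hairpin and lose PHGDH over days to weeks. A four-hour fast is far too short for that protein to return.

Would an astrocyte experience the same thing? It sits behind the blood-brain barrier and sees much less drug, and brain induction is generally poor at this modest dose. Eight months doesn't keep raising its exposure, because doxycycline clears within hours and soon reaches a steady daily cycle. To explain the result, brain knockdown would have to be substantial and also shift a fifth of the circulating pool despite limited serine exchange across the barrier. I think that unlikely, although a brain immunoblot at the end would document sparing.

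Next I picture a serine molecule at the bleed. It could have come from food, protein breakdown, glycine or residual synthesis, particularly in the kidney. These sources and adjustments in consumption buffer the concentration, so I am measuring the net effect of knockdown, which need not equal the fraction of serine made by PHGDH.

The difference is 30 µM with a standard error of about 6.7, so I would report 20%: “Systemic inducible Phgdh knockdown lowered four-hour-fasted serum serine by about 20% (150 to 120 µM; 95% confidence interval for the decrease, 16–44 µM) in mice fed serine and glycine.” I would attribute this to peripheral PHGDH and state the measured liver knockdown alongside it, since complete loss could lower serine further.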